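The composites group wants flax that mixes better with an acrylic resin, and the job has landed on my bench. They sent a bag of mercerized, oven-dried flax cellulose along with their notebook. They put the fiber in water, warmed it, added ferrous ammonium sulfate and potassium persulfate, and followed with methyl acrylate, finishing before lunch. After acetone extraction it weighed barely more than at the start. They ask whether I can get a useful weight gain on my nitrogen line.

What catches my eye is that the flax went from bag to finished reaction in one morning. Drying probably closed the pores that mercerization had opened, leaving few sites within reach. Nitrogen would not reopen them, and this initiator can work well in air under a condenser.

So my first job is to reswell the fiber. I will stir 0.5 g portions slowly in 100 mL of water for 24 hours at room temperature, and react them in that same water. Unsoaked portions will run alongside, with replicates of both, because the evidence for soaking is narrow and flax may differ.

Each flask gets a condenser in the hood. I will add equimolar iron and persulfate at 40 °C, trying a few millimolar, and stir for 10–15 minutes. Distilled monomer goes in slowly to 0.24 mol/L, followed by two hours at 55–65 °C. After washing, 72 hours of acetone Soxhlet extraction and drying, grafting is 100 × mass gained / starting dry mass.

If soaking helps, I will lengthen it until grafting levels off. If yields stay poor, I will check temperature, persulfate and time before touching the nitrogen line.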